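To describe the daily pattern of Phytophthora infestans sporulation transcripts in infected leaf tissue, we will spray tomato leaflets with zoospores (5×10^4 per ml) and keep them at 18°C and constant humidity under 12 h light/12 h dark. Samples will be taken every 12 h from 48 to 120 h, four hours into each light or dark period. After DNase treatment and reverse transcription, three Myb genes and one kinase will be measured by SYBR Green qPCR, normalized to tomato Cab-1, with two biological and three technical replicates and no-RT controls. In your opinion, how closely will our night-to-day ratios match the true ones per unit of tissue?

Let's write down what we actually calculate. Our measured night-to-day ratio equals the target's true ratio multiplied by the day-to-night ratio of Cab-1. For a close match, Cab-1 must be nearly constant per unit of tissue.

But Cab-1 encodes a chlorophyll a/b-binding protein, and its transcription is strongly controlled by light and the circadian clock. Four hours into the light we are near its peak, and four hours into darkness we are near its trough. Even a twofold swing would matter, and a rough expectation is severalfold to tenfold or more. With a tenfold swing, a constant target looks tenfold induced at night.

We also lose photosynthetic transcripts as lesions spread between 48 and 120 h. That adds an upward drift, further inflating each night sample relative to the preceding day.

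So our ratios will match poorly, with all four genes biased substantially toward night. For abundance per unit of tissue, we should add an external RNA spike per leaf area before extraction, or use tomato references verified as stable across both time of day and infection. Measuring validated P. infestans reference transcripts as well would let us separate regulation from pathogen growth.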